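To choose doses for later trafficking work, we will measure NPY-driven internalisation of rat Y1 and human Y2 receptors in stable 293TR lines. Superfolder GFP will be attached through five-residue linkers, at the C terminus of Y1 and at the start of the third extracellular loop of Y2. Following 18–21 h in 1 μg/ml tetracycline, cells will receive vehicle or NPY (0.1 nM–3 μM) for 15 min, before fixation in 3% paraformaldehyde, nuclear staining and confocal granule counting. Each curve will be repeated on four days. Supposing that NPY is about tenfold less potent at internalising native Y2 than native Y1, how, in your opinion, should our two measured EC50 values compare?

The native tenfold difference will carry over only if both tags leave receptor function intact. The Y1 tag sits on the cytoplasmic tail, away from the peptide binding site, where GFP is usually tolerated.

The Y2 tag is much more troubling. The third extracellular loop begins at the top of transmembrane helix 6, beside a conserved aspartate that binds a C-terminal arginine of NPY. Inserting a 27 kDa protein there on short linkers is likely to obstruct binding or distort helices 6 and 7, whose movement underlies activation. It may also impair folding and surface delivery. Superfolder GFP can fluoresce even when its host receptor is defective, and retained receptor could appear as granules in vehicle wells. Four repeats would reproduce the same defect.

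Move the Y2 tag to the C terminus, and check surface expression and NPY signalling against untagged receptor before choosing doses. As designed, expect the Y2 EC50 to be well over tenfold higher than that of Y1, or unmeasurable because there is little internalisation even at 3 µM.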